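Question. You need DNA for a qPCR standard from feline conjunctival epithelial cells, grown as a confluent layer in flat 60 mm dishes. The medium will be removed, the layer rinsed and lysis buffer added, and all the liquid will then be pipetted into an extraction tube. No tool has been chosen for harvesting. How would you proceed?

Model answer. Damage to the cells is no concern, since they are to be lysed anyway.

Picking a tool for its scraping power can mislead when it must also fit a recess, carry the sample and release it. On a healthy cat's eye, a soft flocked swab recovers five to six times more DNA than a cervical brush, probably for such reasons.

In this dish, however, the whole surface is exposed and the liquid carries the sample. The tool need only dislodge what remains attached, so an ordinary sterile cell scraper is right. Sweep the entire base under the buffer, tilt the dish, push the lysate to the lower edge, and transfer it all for routine extraction.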